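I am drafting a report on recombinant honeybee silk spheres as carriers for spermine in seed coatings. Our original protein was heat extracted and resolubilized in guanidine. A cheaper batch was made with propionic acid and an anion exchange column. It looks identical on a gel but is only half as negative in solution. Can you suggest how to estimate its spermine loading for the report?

A quick estimate would halve the loading and might reject your better carrier. Solution charge need not carry through assembly. Acid-purified silk that bypasses guanidine can become spheres with about twice the negative zeta potential, holding some two-thirds more of the cationic drug doxorubicin. That picture rests on very little data, so report a measured value for honeybee silk and spermine.

Prepare both batches together at matched concentration, using ten volumes of 2 M potassium phosphate at pH 8 per volume of silk. Wash the spheres well, obtain their zeta potentials in 10 mM NaCl, and look for pores by electron microscopy. Provisionally favor the more negative, porous set.

Then shake 1 mg overnight in 1 ml of 25 µg/ml spermine. Multiply the fall in supernatant concentration by the volume and divide by sphere mass.

If the coating requires finer, smoother spheres, precipitate the cheaper stock with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. Matching appearance does not establish matching charge or loading, so assay that material separately.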